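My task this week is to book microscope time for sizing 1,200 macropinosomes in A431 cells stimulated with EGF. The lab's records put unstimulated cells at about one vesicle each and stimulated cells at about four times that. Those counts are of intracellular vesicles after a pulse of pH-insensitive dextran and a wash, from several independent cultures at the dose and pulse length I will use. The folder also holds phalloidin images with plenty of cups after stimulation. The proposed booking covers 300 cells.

The booking depends on the fourfold gain, so I need to know what was counted. If it had come from the phalloidin images, I would not use it to predict vesicles. Cup numbers depend on how long cups last, and some cups never close. That is why gadolinium's cup enrichment in intact Hydra cannot justify using fewer animals for uptake work.

These records, though, count dextran-filled vesicles remaining inside washed cells. Each one represents completed engulfment, which is exactly what I am collecting. The cell line, dose and pulse length match mine, and the gain holds across independent cultures. The cup images play no part in the estimate, so there is no reason to fall back on the unstimulated yield or run another pilot.

At four vesicles per stimulated cell, 1,200 vesicles require 300 cells. I will make the booking as proposed, with a little spare time for poorly focused fields. I will divide the cells among three cultures, follow the recorded pulse and wash, and keep a running vesicle tally as usual.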